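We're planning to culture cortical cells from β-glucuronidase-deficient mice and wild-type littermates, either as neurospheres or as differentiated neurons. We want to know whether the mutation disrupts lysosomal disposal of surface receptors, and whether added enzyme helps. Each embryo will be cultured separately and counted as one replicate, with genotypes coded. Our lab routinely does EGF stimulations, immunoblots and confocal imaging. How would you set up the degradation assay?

People often worry about sister wells being counted as independent, but using the embryo as your unit settles that. The harder matter is choosing something to represent surface receptors as a group. Whenever several supply lines feed one disposal site, a tracer tests only the line that carries it. Trouble elsewhere is invisible, and so is any relief of that trouble.

If you default to your familiar EGF assay, you could underestimate both the disease and the treatment. Human neurons lacking this enzyme can dispose of EGFR on schedule while failing to remove the coxsackievirus and adenovirus receptor (CAR). Enzyme restores CAR removal, and progenitors show no defect. CAR's raft-dependent entry probably explains the selectivity, but the evidence is slight, and whether mouse cells behave alike needs checking.

Build the assay around both receptors in differentiated neurons, using neurospheres only to compare stages. Give wild-type, mutant and treated mutant cultures either EGF or recombinant canine adenovirus type 2 fiber knob, a CAR ligand, at 200 ng/mL for 15 minutes at 4°C. Warm them to 37°C without ligand. Try 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, and optimize in wild-type neurons first. Normalize blots to actin and baseline, and co-stain with LAMP1 to check lysosomal delivery. If the mice share the defect, CAR alone should linger in mutant neurons, and enzyme should restore its loss.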